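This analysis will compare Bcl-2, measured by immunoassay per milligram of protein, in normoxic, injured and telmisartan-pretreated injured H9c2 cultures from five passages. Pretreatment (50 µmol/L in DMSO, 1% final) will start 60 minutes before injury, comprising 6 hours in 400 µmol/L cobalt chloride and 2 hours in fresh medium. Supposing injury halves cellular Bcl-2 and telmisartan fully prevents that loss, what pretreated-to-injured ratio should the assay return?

The assay should return a pretreated-to-injured ratio of about 2. With normoxic Bcl-2 set to 1.0, injured cultures should read about 0.5 and pretreated cultures about 1.0. Expressing the results per milligram of protein allows for differences in the amount of cell material recovered, so cell loss alone will not produce this difference.

The pretreated cultures also receive 1% DMSO, which is at the high end of usual solvent concentrations and can mildly stress cells or scavenge radicals. To erase or mimic the expected result, however, it would have to halve or double Bcl-2 relative to total protein in an experiment lasting nine hours. Cultured lines generally tolerate 1% over such periods, and any effect is likely to be small beside that of 400 µmol/L cobalt chloride. Giving the other two groups the same DMSO concentration, as routine vehicle matching, will put any small shift on both sides of the comparison. The expected ratio therefore remains 2.

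The ratio will be calculated within each passage, because baseline Bcl-2 may vary between passages. Replicate wells will be averaged first, and the five ratios will be analysed on a log scale and reported as a geometric mean with a 95% confidence interval. The injured-to-normoxic ratio, expected to be about 0.5, will confirm that the injury worked, while the pretreated-to-normoxic ratio will show how complete the protection was.

Given that halving, a pretreated-to-injured ratio near 1 will indicate no preservation of Bcl-2, and a ratio near 1.5 will indicate that about half the loss was prevented. A ratio near 2, with pretreated values close to normoxic ones, will be read as full prevention.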